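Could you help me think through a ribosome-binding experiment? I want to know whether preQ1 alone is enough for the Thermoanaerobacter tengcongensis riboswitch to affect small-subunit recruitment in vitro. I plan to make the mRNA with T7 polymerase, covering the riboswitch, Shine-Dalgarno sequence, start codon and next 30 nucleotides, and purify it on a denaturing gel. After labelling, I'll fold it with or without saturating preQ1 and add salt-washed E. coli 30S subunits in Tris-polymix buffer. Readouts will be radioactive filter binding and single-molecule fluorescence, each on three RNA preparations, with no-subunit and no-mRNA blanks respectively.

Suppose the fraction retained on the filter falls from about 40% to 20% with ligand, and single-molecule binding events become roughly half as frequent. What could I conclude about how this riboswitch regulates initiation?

A 30S subunit binds mRNA by pairing its 16S rRNA with the Shine-Dalgarno sequence, and it covers the message to roughly 15 nucleotides beyond the start codon. Filter retention reports how much RNA is in complexes, while single-molecule event frequency reports how readily subunits arrive.

Leaving out most of the coding region would matter if it removed part of that binding site or the ligand-sensing fold. Your construct keeps both, with sequence to spare, and the same RNA is used with and without ligand, so truncation cannot account for the difference.

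You could therefore conclude that preQ1 alone is sufficient for this riboswitch to reduce recruitment of E. coli 30S subunits about twofold in vitro, with no additional regulatory protein. The fall in event frequency matches the fall in retention, which suggests that ligand acts largely by hindering association, as expected if the stabilised pseudoknot sequesters part of the Shine-Dalgarno sequence. Since about half the binding persists at saturating ligand, the riboswitch gives partial repression of this early step in initiation.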